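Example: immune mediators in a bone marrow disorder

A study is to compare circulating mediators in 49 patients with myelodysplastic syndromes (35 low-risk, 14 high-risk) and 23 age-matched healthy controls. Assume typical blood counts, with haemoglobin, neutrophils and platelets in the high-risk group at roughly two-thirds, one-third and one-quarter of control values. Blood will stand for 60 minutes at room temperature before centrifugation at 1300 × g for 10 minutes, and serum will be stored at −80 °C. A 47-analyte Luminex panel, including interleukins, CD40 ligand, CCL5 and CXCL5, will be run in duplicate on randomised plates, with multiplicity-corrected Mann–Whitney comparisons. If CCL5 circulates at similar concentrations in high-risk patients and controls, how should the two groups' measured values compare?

Serum forms by clotting, which activates platelets and releases their granule contents, including abundant CCL5. After 60 minutes, this release far exceeds the CCL5 that was circulating, so the serum value largely reflects platelet number. With a quarter as many platelets, high-risk patients should therefore show markedly lower CCL5, very roughly a quarter to a half of control values, despite similar concentrations in vivo. CD40 ligand and CXCL5 are affected in the same way. Duplicates and randomised plates cannot remove a difference created in the collection tube. To compare circulating levels, the study should use promptly prepared platelet-poor plasma, with platelet factor 4 as a check on activation during handling.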